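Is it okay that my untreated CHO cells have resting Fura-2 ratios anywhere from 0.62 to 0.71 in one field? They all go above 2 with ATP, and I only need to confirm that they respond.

Yes, that's fine. Resting ratios of 0.62 to 0.71 are a tight spread for one field, and small differences in resting calcium, dye loading and background easily account for it. A rise to above 2 is roughly three times baseline and is what you'd expect from ATP acting on the endogenous P2Y receptors in CHO cells.

You have confirmed that they respond, and there's no need to calibrate to calcium concentrations. Save a representative trace with the ATP concentration and both exposure times, so you can compare later batches on the same settings.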